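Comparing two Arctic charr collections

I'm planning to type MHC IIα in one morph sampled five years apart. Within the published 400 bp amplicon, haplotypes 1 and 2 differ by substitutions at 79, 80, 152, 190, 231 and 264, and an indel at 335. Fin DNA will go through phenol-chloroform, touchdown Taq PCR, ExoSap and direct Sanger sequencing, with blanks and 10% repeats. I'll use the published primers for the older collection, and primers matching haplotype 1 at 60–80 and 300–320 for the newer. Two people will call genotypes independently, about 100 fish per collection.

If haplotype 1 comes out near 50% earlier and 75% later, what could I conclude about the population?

Your new forward primer covers positions 60–80, so its last two bases at the 3′ end sit on substitutions 79 and 80. It matches haplotype 1 but has a double terminal mismatch to haplotype 2. Taq extends such an end very poorly and cannot proofread it away. In a heterozygote, haplotype 1 will dominate the product, and the trace will look homozygous at 152, 190, 231 and 264. Only the newer collection is affected, and the error favours haplotype 1.

The effect is large enough to explain the whole result. Suppose the frequency stayed at 50%, giving roughly 25 haplotype 1 homozygotes, 50 heterozygotes and 25 haplotype 2 homozygotes. The heterozygotes would be scored as haplotype 1 homozygotes. The haplotype 2 homozygotes, with no competing template, may still yield enough product in the permissive later touchdown cycles to be called correctly. That gives 75% haplotype 1 with no change in the population. If they failed altogether, you would instead see about a quarter of the reactions fail and nearly 100% haplotype 1 among the rest.

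Your controls would not expose the miscalls. Blanks would be clean, repeats would lose the same allele, and both readers would agree on the same clear traces. The telling sign would be a near absence of heterozygotes in the newer collection, where a true frequency of 75% predicts about 38 per 100 fish under random mating.

You could therefore conclude nothing about a frequency change, let alone selection, because collection date is confounded with primer pair. Type both collections with the published primers, or with one pair placed on sequence shared by both haplotypes. If the newer fish have already been typed, rerun the apparent haplotype 1 homozygotes that way. About two thirds should turn out to be heterozygous if the population has not changed.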